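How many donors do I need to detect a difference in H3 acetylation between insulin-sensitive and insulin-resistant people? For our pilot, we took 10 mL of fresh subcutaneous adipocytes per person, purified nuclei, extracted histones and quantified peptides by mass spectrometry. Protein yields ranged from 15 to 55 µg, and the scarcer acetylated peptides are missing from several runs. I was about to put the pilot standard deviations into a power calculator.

**Best answer:** Fix the preparation before using those standard deviations. Recovery through adipocyte nuclei can be poor and uneven, so you may be recruiting extra people to compensate for handling losses.

Put whole cells into acid instead. You can hope for double or triple the protein, still mostly histone, because a cell that is over 95% fat has little cytoplasm to contribute.

Add 0.33 M sulfuric acid to drained cells, starting with an equal volume, and give five Dounce strokes at once. Centrifuge for 10 minutes at 250 × g and lift off the oil. Resuspend the pellet in the aqueous layer, since both may hold histones. After 2 hours of slow rotation, centrifuge for 60 minutes at 100,000 × g, both at 4°C. Precipitate the soluble protein with 25% trichloroacetic acid.

The supporting evidence is narrow, so split a few samples between the two preparations. Immunoblot H3 against whole cells, loading equal cell equivalents, because equal protein loading hides losses. Then repeat the pilot with technical duplicates and calculate enrollment from the new variance.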